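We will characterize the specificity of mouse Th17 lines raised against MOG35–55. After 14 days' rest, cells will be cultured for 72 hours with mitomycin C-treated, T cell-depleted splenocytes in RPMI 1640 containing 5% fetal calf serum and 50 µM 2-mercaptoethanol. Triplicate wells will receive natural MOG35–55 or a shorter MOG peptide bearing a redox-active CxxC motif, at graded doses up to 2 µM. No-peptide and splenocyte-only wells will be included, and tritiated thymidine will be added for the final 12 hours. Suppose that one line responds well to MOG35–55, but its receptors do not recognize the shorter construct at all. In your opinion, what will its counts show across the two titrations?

Thymidine incorporation here depends mainly on rested T cells recognizing peptide presented by the splenocytes. Mitomycin C largely prevents the presenting cells from dividing, and the splenocyte-only wells measure their residual contribution. Fourteen days of rest should also leave the line with little spontaneous proliferation.

The CxxC peptide could conceivably raise counts without being recognized, because thiols support mouse lymphocyte growth, largely by improving cysteine supply. For that to matter, the culture would have to be short of reducing support, and the peptide would have to add appreciably to it. At the top dose of 2 µM, the two motif cysteines supply at most 4 µM thiol, against 50 µM 2-mercaptoethanol already in every well. That is an addition of about 8% to a supplement already at its usual effective concentration. Moreover, thiols permit growth in stimulated cells but do not replace the receptor signal that rested cells need. Any local action of the motif at the immune synapse would likewise depend on recognition, which is absent here.

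The counts should therefore rise with the dose of natural MOG35–55, well above background and possibly reaching a plateau within the tested range. Across the CxxC peptide titration, they should stay essentially flat at the no-peptide level, with a stimulation index near 1 even at 2 µM. That baseline may sit somewhat above the splenocyte-only counts because the resting T cells incorporate a little label.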